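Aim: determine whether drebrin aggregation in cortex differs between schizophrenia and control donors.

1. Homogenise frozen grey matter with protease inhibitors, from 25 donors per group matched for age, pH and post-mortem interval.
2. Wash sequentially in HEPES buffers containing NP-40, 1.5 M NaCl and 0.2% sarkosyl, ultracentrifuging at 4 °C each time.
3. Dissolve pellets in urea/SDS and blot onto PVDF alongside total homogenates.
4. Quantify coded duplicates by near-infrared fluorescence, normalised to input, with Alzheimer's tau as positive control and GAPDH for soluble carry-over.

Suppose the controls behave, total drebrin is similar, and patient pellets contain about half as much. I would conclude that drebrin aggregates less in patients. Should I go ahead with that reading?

The reading depends on what puts drebrin in that pellet. Post-mortem degradation is one concern, because drebrin is readily cleaved by calpain, but matched donors and similar total drebrin make it an unlikely explanation for a twofold difference. GAPDH addresses trapped cytosol, and tau shows that the procedure recovers at least one kind of true aggregate.

Neither control shows that normal insoluble structures have been removed. Drebrin binds filamentous actin in dendritic spines and associates with postsynaptic scaffolds. Postsynaptic densities resist non-ionic detergents such as NP-40, and their cores can survive sarkosyl well above 0.2%. The high-salt wash should strip some drebrin away, but if only a small share of the total ends up in the pellet, even a modest residue of normally bound protein could dominate the signal.

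That matters here because schizophrenia is associated with fewer cortical spines. Fewer spines, or less stable spine actin, could move drebrin into the washes while leaving its total unchanged. You would then see well-behaved controls and smaller patient signals without any aggregated drebrin in either group. Normalising to input would not correct this.

I would hold off on the aggregation reading and report less detergent-insoluble drebrin in patients. To go further, first probe the same pellets for actin and PSD-95, since a parallel fall would point towards reduced recovery of synaptic cytoskeleton. Second, re-extract fresh pellets from a subset of both groups under actin-depolymerising conditions followed by 1–2% sarkosyl, which pathological tau should withstand. A difference that persists once those markers have gone would support aggregation. I am confident that the present design cannot separate these explanations, though less sure which one is right.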